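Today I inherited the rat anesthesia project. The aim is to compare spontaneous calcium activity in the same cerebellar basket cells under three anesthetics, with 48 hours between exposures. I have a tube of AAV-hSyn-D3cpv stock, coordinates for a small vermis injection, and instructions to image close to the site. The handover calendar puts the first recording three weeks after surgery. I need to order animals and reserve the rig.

Before reserving anything, I need to know when these cells stop being usable. In mice, this construct lights up nearby interneurons by days 3–4, then damages them around day 6, or day 12 with mannitol. If rats are similar, I would reach week three with little left to record.

The mouse evidence is slim and may not transfer, so I will pilot first. I will ask our veterinarian about adapting the mouse pretreatment of 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before virus. From day 3, I will revisit the same cells every two days, checking for beaded axons, swelling and disappearance. My deadline will fall two to three days before the first change.

Three sessions span four days, so my latest start is that deadline minus four. A provisional day-10 limit allows days 5, 7 and 9, with handling done before surgery.

I will counterbalance the anesthetics, since deterioration could otherwise look like an effect of the last drug. Stacks at each session and three days afterward will show me which recordings to flag.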